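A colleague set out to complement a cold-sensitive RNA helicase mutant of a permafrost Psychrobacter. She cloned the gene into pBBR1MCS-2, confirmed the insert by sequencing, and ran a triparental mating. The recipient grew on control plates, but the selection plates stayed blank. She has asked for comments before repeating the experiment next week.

Most people would first adjust donor ratios and mating times, but neither helps if the recipient cannot replicate the plasmid. That can happen with pBBR1MCS-2 in Psychrobacter, although laboratories disagree and it permits complementation in at least one strain.

She should check by mating two empty vectors into her mutant: the plain backbone and a version carrying a native Psychrobacter plasmid's replication module. If only the latter gives transconjugants, replication is the likely barrier. If neither does, she should test transfer into a permissive host. Recloning should wait until she has confirmed intact plasmid and adequate retention.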